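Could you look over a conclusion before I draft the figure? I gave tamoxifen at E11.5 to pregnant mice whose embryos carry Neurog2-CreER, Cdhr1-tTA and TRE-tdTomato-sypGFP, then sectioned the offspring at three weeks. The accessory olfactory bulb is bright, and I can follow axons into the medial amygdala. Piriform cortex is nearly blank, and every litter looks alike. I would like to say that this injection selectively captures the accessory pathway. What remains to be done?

Hold the claim until you have tried another reporter. TRE-tdTomato-sypGFP labels accessory neurons brightly but barely shows main bulb mitral axons, so a mixed early-born population can look purely accessory. Every litter carries the same reporter, and more litters will only repeat its bias. Transgene silencing is a possible cause, though it is untested.

Steps 2 and 3 below matter most.

1. Find out which cells recombine. Cross the driver to a broadly expressed, directly Cre-dependent nuclear reporter such as Tau-mGFP-nLacZ. Induce at several ages, including E11.5, and look for labeled nuclei in the main mitral layer.
2. Ask whether each tracing reporter can display mitral axons. Induce at E12.5, when mitral tagging peaks. If the axons are still barely detectable, their absence at E11.5 tells you nothing about the driver.
3. Repeat your E11.5 tracing with a reporter at another locus, such as ROSA26-TRE-mGFP. Keep both drivers, the dose and the collection age fixed. Expect main projections to appear alongside accessory ones.
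4. Count subtypes with each reporter. Calculate density as labeled cells divided by layer length, and composition as subtype count divided by all labeled cells. The small accessory bulb can be densely labeled yet supply a modest share. Membrane GFP can undercount accessory and external tufted cells, probably because bright fibers hide faint cell bodies, so do not derive a correction factor from it.
5. Trust the patterns the reporters share. Where they differ, accept projections traceable to labeled bulb neurons and treat their absence as a likely detection failure. Check each target for locally labeled neurons, whose processes can resemble incoming axons.

For now, you can write: "After E11.5 induction, axons were detected in the medial amygdala with TRE-tdTomato-sypGFP. Other populations, including main bulb mitral cells, may also have been tagged."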